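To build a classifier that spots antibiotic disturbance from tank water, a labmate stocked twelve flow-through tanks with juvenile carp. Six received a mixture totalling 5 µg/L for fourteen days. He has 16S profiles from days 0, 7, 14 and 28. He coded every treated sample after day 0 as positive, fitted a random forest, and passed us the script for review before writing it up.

The labels need revising before the model is judged, because only a third of the positives come from the best-supported date, day 14. At low doses, water may need two weeks to shift clearly. It can then resemble controls within a week of washout, even while skin stays altered. Calling such water positive invites false alarms and rewards memorising tanks.

He should set aside test tanks first. In the remainder, calculate Bray–Curtis dissimilarities at equal depth and run PERMANOVA separately for each date, permuting whole tanks. Use same-day controls, since untreated water drifts too. Compare treated-to-control distances with control-to-control and day 0 distances.

Baseline and control samples are undisturbed. Day 14 becomes positive once its divergence is confirmed. Day 7 remains uncertain and stays out of training unless it clearly diverges. Day 28 is labelled as having no detectable disturbance unless excess divergence remains. Dosing history belongs in another column.

After refitting, he should check that held-out scores rise during dosing and fall afterwards. These timings rest on limited evidence, so his own comparisons take priority.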